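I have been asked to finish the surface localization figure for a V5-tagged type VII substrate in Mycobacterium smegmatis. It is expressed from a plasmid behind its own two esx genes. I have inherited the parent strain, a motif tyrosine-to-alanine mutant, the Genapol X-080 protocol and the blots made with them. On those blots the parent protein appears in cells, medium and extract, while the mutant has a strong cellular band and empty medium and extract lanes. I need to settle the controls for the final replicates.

Release into the medium and extraction by detergent can have different requirements, so a motif mutant that is missing from the medium may still give a full extract band. If I had only supernatant data, or no control yet, I would delete the upstream esx pair while preserving the promoter, the substrate's ribosome-binding site and its tagged gene. That preference has narrow support, and motif mutations do keep some substrates off the surface.

My inherited blots already include the lane that decides this. With this protein, host and protocol, the mutant is made but is absent from the extract as well as the medium. It is a valid negative control, and I will use it without further cloning.

First, I will grow the parent and mutant side by side under the established conditions and harvest them at matching densities.

Second, I will save whole cells and culture supernatant, carry out the Genapol treatment, and keep both the extract and the extracted pellet. For each fraction I will load equal culture equivalents from the two strains.

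Third, I will probe for V5 and check that the mutant's cellular band is strong enough to make an empty extract informative. It does not have to exceed the parent's, since a protein whose export is blocked often does not accumulate.

Fourth, I will probe a cytosolic protein to catch lysis and a native surface protein to show that both strains were extracted properly and still export other cargo.

Fifth, I will count a replicate as valid when the markers behave and the mutant protein is confined to whole cells and extracted pellet. I can then read the parent's extract band as dependent on export.

Last, I will immunostain intact bacteria from both strains, because the figure claims surface exposure and extraction alone does not show that. I can start the cultures today.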